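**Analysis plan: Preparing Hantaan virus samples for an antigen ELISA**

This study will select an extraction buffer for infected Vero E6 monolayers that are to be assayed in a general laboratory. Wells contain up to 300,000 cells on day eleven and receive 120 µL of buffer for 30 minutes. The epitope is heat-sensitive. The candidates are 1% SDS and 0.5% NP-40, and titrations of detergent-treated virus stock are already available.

Selection will rest on outgrowth from infected cells. Stock titrations and detergent strength will carry no weight, because unheated SDS can inactivate free hantavirus while leaving monolayers infectious. NP-40 is the leading candidate, although its evidence is narrow.

Replicate lysates at maximum cell load will be diluted and ultrafiltered twice at 100 kDa, cultured for at least nine days, and assessed by immunostained plaque assay of supernatants. Processed saline-treated infected controls and spiked uninfected lysates must yield virus. Any positive treated replicate disqualifies that buffer. Release also requires biosafety approval.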